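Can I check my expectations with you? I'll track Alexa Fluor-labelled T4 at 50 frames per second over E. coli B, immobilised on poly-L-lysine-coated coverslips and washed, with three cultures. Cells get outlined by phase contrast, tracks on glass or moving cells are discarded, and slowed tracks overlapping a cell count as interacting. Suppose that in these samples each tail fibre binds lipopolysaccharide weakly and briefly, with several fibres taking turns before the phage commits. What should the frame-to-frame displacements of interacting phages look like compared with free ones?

The free phages set the scale. A particle the size of T4 diffuses at roughly 3 to 4 µm²/s, giving root-mean-square steps of about 0.5 µm in the image plane per 20 ms frame. A phage held by even one fibre can only swing about its anchor, over roughly 0.1 to 0.2 µm. If fibres take turns, it stays tethered while that anchor gradually shifts.

Chance overlap could make a free phage look associated, but it would leave a cell's width within a few frames and is unlikely to produce a sustained run of short steps. Non-specific sticking is a closer mimic. However, you discard tracks on glass, where polylysine makes sticking likeliest, and it would have to outnumber receptor contacts on a natural host to dominate what remains. That seems unlikely given the binding you suppose. Your selection rule does guarantee some slowing, so the shape and duration of the tracks are more informative than slowing alone.

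Expect interacting phages to show clearly smaller displacements than free ones, with a distribution shifted towards zero, roughly tens of nanometres to 0.2 µm per frame. They should jiggle and wander locally over the cell, with occasional longer steps when all fibres release, and some will return to free diffusion. Individual fibre exchanges will probably be unresolved. Phages that commit should settle near your localisation error, so the expected order is free, then tethered but mobile, then essentially stationary.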